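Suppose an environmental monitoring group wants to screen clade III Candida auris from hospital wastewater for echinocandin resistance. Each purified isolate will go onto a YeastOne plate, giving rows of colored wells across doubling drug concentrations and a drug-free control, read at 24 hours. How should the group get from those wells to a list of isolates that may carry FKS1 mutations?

The natural first move is to equate pink with uninhibited growth. But the dye registers metabolism, so reduced growth can still look pink. In clade I, mutants and about a third of wild types give all-pink caspofungin rows. Color therefore cannot separate them.

It follows that such rows need growth read directly, at the lowest concentration giving about 50% reduction against the control. That can miss mutants, so always read anidulafungin and micafungin by color, flagging either above 0.25 mg/L. Transfer to clade III is unproven, so apply both steps and sequence flagged and all-pink isolates.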